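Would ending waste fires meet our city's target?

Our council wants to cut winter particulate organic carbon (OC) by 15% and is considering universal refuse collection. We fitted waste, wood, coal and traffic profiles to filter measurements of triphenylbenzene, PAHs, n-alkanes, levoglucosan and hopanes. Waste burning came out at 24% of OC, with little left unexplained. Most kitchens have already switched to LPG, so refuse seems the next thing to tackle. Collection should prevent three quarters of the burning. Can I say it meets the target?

The usual calculation is 0.75 × 24% = 18%, but that 24% comes from a model missing LPG. Gas combustion contributes little OC yet can be rich in PAHs. When it is omitted, waste burning can inherit those PAHs and much additional OC. Triphenylbenzene cannot be relied on to prevent this, since it is just one of many weighted markers.

Refit with an LPG profile, or natural gas as a substitute, leaving everything else alone. Base the forecast on that run even if gas is tiny, R² barely moves and unexplained OC rises. Explaining more mass does not establish accuracy. Check whether your original run overpredicted triphenylbenzene, and recheck coal before ranking other policies.

Then calculate the reduction as 0.75 × waste OC/measured OC. You need a waste share of at least 20%. If the omission raised your estimate by half, which is plausible, the share would be 16% and the reduction only 12%.

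That illustration rests on thin evidence, so use your refitted value. Vary the waste and wood profiles separately, and show the council whether the resulting range clears its target.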